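On an isolated DNA repeat, a mutant of the cancer protein EWS/FLI can barely switch on a reporter gene. Given the natural promoter containing that repeat, it works well, possibly because neighbouring factors help.

Purified trimers of the synaptic scaffold gephyrin form no stable complex with their partner collybistin in plain buffer. Larger gephyrin assemblies or brain lipids allow one, probably by enabling a gephyrin self-contact. Both minimal assays hide a real capability.

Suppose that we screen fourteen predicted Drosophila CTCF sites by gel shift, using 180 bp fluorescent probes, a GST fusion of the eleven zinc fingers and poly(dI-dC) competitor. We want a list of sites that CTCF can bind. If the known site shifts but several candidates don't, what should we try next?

This assay is also pared down, and binding can weaken when supporting contacts or structure go. The fingers, like the lone repeat, lack their usual neighbours, so we risk discarding good sites. They can indeed miss sites that full-length CTCF binds, whether through lost contacts or poorer folding. What needs restoring here is the rest of the protein.

1. Record the negatives as inconclusive.
2. Express full-length GST-CTCF in E. coli, and confirm that it is intact (calculated mass near 120 kDa).
3. Titrate it, starting with 0.2 µg, alongside GST-alone and unrelated-probe controls.
4. Reject only candidates that stay unshifted throughout a titration that shifts the known site.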